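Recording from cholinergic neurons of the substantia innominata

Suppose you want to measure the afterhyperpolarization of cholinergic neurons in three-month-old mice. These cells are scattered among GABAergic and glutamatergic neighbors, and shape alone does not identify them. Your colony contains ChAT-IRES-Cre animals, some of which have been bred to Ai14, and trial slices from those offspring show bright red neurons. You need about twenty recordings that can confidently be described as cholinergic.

Most people would simply patch the red cells, and with this driver that is usually sound. Nearly all basal forebrain cells labeled in a ChAT-Cre cross are cholinergic, which makes it about as specific as a Cre-dependent virus given to adults. Color alone is not proof, however. A cross permanently marks cells that expressed Cre at any age, roughly one mouse in twenty shows obvious stray expression with some reporters, and laboratories have had differing results.

Begin by immunostaining sections from three-month-old offspring for ChAT. Count within the substantia innominata and calculate:

Specificity = cells positive for both reporter and ChAT ÷ all reporter-positive cells.

If this reaches 95%, use the cross. Still inspect every mouse, and exclude any with obvious off-target expression.

If the cross falls short, or your cells will serve as controls for virally expressed chemogenetic receptors, label with virus as follows.

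1. Obtain a Cre-dependent AAV encoding only a fluorophore, such as hSyn-DIO-mCherry. Serotype 10 at a few times 10^12 genome copies per ml is a reasonable start.
2. Choose atlas coordinates and confirm them with a pilot injection.
3. Inject about 30 nl on one side in eight-week-old ChAT-IRES-Cre mice lacking Ai14. Include Cre-negative littermates and a few animals for histology.
4. Allow four weeks for expression.
5. Apply the same ChAT count. If Cre-negative mice show label, lower the titer or change the batch.

Once either label passes, cut 250 µm coronal slices in cold NMDG solution. Patch fluorescent neurons, avoiding any injection track, and fill them with biocytin to confirm their identity afterward.

The choice changes if you go on to study the GABAergic neighbors. A Vgat-IRES-Cre cross can also label most cholinergic neurons here, so prefer adult virus for that driver and verify it by in situ hybridization for Vgat.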